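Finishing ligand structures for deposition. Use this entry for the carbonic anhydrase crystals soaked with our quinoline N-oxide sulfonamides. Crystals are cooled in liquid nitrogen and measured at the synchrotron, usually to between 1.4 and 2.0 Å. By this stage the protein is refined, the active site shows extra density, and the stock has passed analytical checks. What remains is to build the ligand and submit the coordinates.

The customary route is to restrain the ligand as synthesized and confirm its N–O bond at submission. That merely confirms the restraint. The oxygen may have migrated to carbon, apparently through irradiation, even with pure stock and a cold crystal. Evidence is scant and the frequency unknown, so examine each dataset.

1. Calculate a difference map before placing ligand or site waters, so that neither biases it.
2. Orient the ring by its shape and substituents, since a flip can mimic migration.
3. Find which atom bears the oxygen, because checking only for loss misses relocation. After N-oxide refinement, negative oxygen density with a positive peak 1.2–1.4 Å from an adjacent carbon suggests migration.
4. If so, refine the N-oxide and 2-quinolone identically with separate dictionaries. Compare local residuals, oxygen B-factors and hydrogen bonds, since R-free barely responds to one atom. Model a mixture only if both sites have density.
5. Deposit the observed species under its own chemical definition and name the soaked compound, so users know both. If the map cannot decide, submit the N-oxide with that caveat.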